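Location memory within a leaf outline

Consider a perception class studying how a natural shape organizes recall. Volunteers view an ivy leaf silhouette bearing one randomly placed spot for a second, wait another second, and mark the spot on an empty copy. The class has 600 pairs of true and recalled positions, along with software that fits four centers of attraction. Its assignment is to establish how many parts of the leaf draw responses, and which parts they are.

Each mark combines a faint shared bias with considerable noise. Fitting four prototypes to such marks can both misplace and undercount the attractors, and relocating them to leaf tips leaves the number untested.

Serial reproduction lets the bias accumulate. Hand each volunteer's mark to another to remember, continuing some 500 randomly started chains for around 20 generations, or longer if the pattern keeps changing. Blur the last marks with a Gaussian of 0.025 image widths. Look for stronger and weaker regions near margins and tips. Any tally holds only for that blur and exposure time.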